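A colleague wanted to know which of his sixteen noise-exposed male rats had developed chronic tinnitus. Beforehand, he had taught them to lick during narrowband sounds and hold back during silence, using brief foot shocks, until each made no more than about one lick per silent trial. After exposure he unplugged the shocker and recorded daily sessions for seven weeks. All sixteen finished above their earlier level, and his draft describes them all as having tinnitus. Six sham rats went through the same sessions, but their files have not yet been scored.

The draft's conclusion does not follow, because the baseline was measured with punishment and the tests without it. Once silent licking costs nothing, suppression fades. Rats without tinnitus can pass the old cutoff as early as the first test.

He should score the shams now, expecting that they rose too. Comparing his earliest sessions with the same-day sham range may salvage something, though that approach has thin support and suits only two or three widely spaced tests. It cannot be trusted to rescue week seven.

The repeat should run as follows.

1. Above all, carry the final training schedule and current through all seven weeks, in both groups. The worry that rats will learn to ignore their tinnitus is understandable, but tinnitus-like licking can survive sparse punishment.
2. Build sessions from roughly 200 sound and 50 silent eight-second trials, shuffled, with five bands. Give water for every third lick in sound only.
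3. Use the weakest one-second shock that gets each rat off the spout, generally 0.25–0.75 mA, sparing the opening two seconds of silence. From final training onward, punish at most half of silent licks, stopping at two shocks per preceding band and ten per session.
4. Score licks per silent trial by preceding band, omitting lick-free runs that open with a sound trial. Fix the cutoff at the top of four stable baseline sessions.
5. Require at least one band to stay consistently above it through weeks five to seven, because early positives often fade.
6. Confirm that shams remain within the cutoff, sound licking holds steady, and hearing thresholds are alike in positives and negatives.
7. Give negatives 350 mg/kg intraperitoneal salicylate, with a saline control. Look for increased silent licking at three hours and recovery within five days.

Even then, he should write "tinnitus-like behavior" and acknowledge that some remission might be relearning.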